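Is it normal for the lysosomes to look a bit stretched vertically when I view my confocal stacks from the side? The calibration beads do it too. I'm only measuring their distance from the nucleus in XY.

Yes, that's normal, and it shouldn't affect your XY distances. A confocal resolves roughly 200 to 250 nm laterally but only 500 to 800 nm axially with a good oil objective, so small round objects look about three times taller than they are wide. Your beads doing the same thing confirms that the stretch comes from the optics. A refractive index mismatch between the immersion medium and sample can add to it, but you don't need to correct that for this measurement.

A few choices matter more for your numbers:

- Use the same approach for every cell. A maximum projection works well for flat cells, although it can merge lysosomes in the crowded region near the nucleus. If that happens, measure the fraction of lysosomal intensity in rings around the nucleus.
- Measure from each lysosome's centre to a consistent reference, usually the nearest nuclear edge.
- If treatment changes cell spreading, normalise to the distance between the nucleus and cell edge, because a cell that rounds up can appear to have clustered its lysosomes.
- Summarise per cell and compare across independent experiments, since lysosomes within one cell aren't independent replicates.

You can carry on with the stacks you have.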